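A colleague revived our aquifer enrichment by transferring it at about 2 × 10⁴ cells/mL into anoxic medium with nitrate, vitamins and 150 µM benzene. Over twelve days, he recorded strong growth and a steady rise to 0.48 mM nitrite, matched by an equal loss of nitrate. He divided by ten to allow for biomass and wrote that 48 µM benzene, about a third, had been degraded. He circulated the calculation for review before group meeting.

The conclusion should read, "The culture reduces nitrate, but has probably consumed little or no benzene." Following heavy dilution, community members that cannot degrade benzene may grow first and produce this much nitrite. Steady, one-for-one conversion of nitrate fits that preliminary phase. Benzene consumption tends to accompany a later slowing of nitrite accumulation, so changing the divisor will not rescue the estimate.

He should measure benzene by gas chromatography across many replicates and include uninoculated, benzene-free and vitamin-free bottles. Similar nitrite without benzene would indicate other donors. Vitamins are suspected on circumstantial grounds, and omitting them tests that suspicion.

He should also keep plotting nitrite against nitrate consumed for each bottle, and see whether benzene falls once the slope drops below one. To check attribution under denitrification, he can count two electrons per nitrite formed and five per remaining nitrate consumed. The excess over benzene-free bottles should approach 30 per benzene lost, less the share going to biomass. Until benzene has been measured, the percentage should come off his slide.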